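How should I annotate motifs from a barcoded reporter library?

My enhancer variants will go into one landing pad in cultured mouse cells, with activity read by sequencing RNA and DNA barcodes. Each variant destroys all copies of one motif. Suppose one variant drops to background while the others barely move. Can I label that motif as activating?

Call it required for now, since it might block a repressor. In fly embryo reporters of the even-skipped 2+7 enhancer, mutating predicted Caudal sites abolishes stripe 2, and mutating Hunchback sites slightly weakens it. Mutating both restores it, because the Caudal-site sequences block Hunchback repression.

Whether this extends to your enhancer isn't established, so test it. Add variants that also destroy motifs for repressors present in your cells. Compare wild type, both singles and each double. If the second mutation rescues activity without raising it in the otherwise intact enhancer, annotate your motif as blocking repression.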